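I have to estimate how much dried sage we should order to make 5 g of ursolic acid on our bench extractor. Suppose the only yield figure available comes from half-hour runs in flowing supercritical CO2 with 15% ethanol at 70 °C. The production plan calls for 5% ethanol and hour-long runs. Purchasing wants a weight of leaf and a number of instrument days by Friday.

My order is the target mass divided by yield per gram, so everything depends on which yield I use. Borrowing the existing figure assumes that the extra half hour replaces the missing ethanol. With marigold faradiol esters, less ethanol lowers the plateau itself, and doubling the run gains only about a tenth. If sage behaves similarly, I will order too little.

I can't borrow that tenth either, since it applies once a curve has flattened. Labs see different outcomes, including weak runs that almost catch up.

I'll therefore extract our actual powder at both ethanol levels for an hour, collecting every ten minutes. Calibrated chromatography will give me cumulative milligrams per gram. A 5% curve that flattens low means I should restore the ethanol. For one that is still climbing, I'll price the late fractions against solvent and instrument hours and pick the cheaper route.

With Y as the measured yield in mg/g at the chosen settings and stopping time, I'll request 5,000/Y grams of sage, adjusted for purification losses, and book days from the number of vessel loads that makes.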